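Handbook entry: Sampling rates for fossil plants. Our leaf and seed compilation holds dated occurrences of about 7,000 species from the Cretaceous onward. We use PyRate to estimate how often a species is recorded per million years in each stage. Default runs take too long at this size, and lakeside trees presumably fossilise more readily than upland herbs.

1. Use Gibbs sampling for speed, but omit Gamma preservation heterogeneity (-mG). Together they can give stable traces at very different rates, so one run proves little.
2. Overlay preservation rates from ten age-randomised replicates before pooling, because pooling disguises nonconvergence as dating uncertainty. How often plant datasets suffer this is unknown.
3. If replicates disagree, run independent chains on identical ages. Persistent disagreement implicates the sampling.
4. Check a subset against Metropolis-Hastings, which should match almost exactly without -mG.
5. Report that preservation differences among species were ignored, since they may still matter.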